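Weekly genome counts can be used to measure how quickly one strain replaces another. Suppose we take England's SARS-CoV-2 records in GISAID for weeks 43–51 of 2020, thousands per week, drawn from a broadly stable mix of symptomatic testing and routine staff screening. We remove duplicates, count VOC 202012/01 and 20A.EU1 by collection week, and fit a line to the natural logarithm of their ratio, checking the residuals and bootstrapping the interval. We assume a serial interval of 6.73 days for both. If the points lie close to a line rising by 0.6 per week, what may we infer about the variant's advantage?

We are using a method suited to two lineages growing side by side and sampled consistently. Their log ratio then rises at the difference between their growth rates. Thousands of genomes weekly and a nearly straight line fit those requirements well.

Could staff screening distort this? If it overrepresents one lineage by a constant factor, we shift the intercept and leave the slope alone. To create our trend, the bias would have to grow about 120-fold over eight weeks, which is implausible with a broadly stable testing mix. Regional differences in growth could affect the estimate somewhat, but are unlikely to explain so large and steady a rise.

Converting growth into transmission also relies on the shared serial interval. Treating it as fixed is an approximation, and a shorter or widely spread interval would reduce the estimate without removing the advantage.

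We can infer a substantial growth advantage over 20A.EU1 of about 0.086 per day, with the ratio rising 1.82-fold weekly and doubling every eight days. Under our assumption, the reproduction number ratio is exp(0.6 × 6.73/7), or about 1.78. That means roughly 80% more transmission per generation in England during this period, without identifying the biological mechanism.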